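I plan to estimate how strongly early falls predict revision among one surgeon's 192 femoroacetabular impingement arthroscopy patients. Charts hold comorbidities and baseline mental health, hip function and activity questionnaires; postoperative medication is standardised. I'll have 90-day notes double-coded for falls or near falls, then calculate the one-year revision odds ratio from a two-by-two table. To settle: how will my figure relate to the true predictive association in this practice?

Your two-by-two table comes from classical epidemiology, where it was used on independent people with a clearly recorded exposure, a later outcome and enough cases to fill each cell. Your cohort broadly fits, provided you count each patient once and the falls precede revision.

The tempting objection is that fallers may start with worse hip function, mental health, activity or senses. Comparable groups, however, are needed for a causal claim, and you are asking about prediction. A fall that flags a vulnerable patient still predicts revision. Even as an explanation, baseline differences would have to be large: to manufacture a threefold association, a factor would need roughly fivefold links with both falling and revision. That is unlikely in typically young, fairly healthy impingement patients with one surgeon and standardised medication, and your questionnaires let you check the main candidates.

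The table also relies on accurate classification. Notes will miss some stumbles, and a painful hip may make one more likely to be mentioned, which double coding cannot fix. But the notes generally predate the revision decision, and falls that come to clinical attention are the ones this practice could use for prediction. This mainly defines your predictor as a documented fall or near fall.

The thinnest resource is events. If roughly 5 to 10% undergo revision, you will have about 10 to 19 cases, so the confidence interval could extend threefold or more either side of the estimate.

I would expect your figure to be a fair but imprecise estimate of the true predictive association for documented early falls, without important inflation from baseline differences. Go ahead, and report an exact interval alongside the absolute revision risk in each group, since the odds ratio will exceed the risk ratio if revision is common among fallers. It won't establish that preventing falls would prevent revisions.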